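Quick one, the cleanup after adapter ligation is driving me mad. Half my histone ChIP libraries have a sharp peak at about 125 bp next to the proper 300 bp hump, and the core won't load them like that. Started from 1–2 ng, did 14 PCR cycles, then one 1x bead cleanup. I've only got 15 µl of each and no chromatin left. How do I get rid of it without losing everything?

That peak is adapter dimer, and another, slightly tighter bead cleanup should remove it. Try your least precious library first.

Bring it to 50 µl with 10 mM Tris for accurate pipetting, then add 42.5 µl of well-mixed, room-temperature beads (0.85x). Bind for five minutes, wash twice with fresh 80% ethanol, dry briefly and elute in 15 µl. Expect to lose roughly a quarter of the library, and keep the supernatant until you've seen the trace.

If dimer persists, repeat once, or pool the indexed libraries and gel-purify 200–500 bp. If yield ends up too low, add three or four PCR cycles after the dimer is gone, then clean again.

Next time, dilute the adapter to suit 1–2 ng, typically 10 to 25-fold.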